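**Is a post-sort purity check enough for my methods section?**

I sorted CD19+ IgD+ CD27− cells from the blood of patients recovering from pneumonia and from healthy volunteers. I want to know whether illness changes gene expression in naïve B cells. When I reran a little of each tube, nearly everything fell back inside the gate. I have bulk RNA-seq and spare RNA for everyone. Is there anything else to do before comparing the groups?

**Best answer:** Yes, look at the receptors. Your rerun shows that the sorter hit the gate, but a memory cell that passed once will pass again. If patients have more of those cells, you could mistake a different mixture for altered naïve cells.

Sequence each donor's B cell receptors from the spare RNA, or reconstruct them from your reads. Naïve receptors should be IgM/IgD and essentially unmutated. Isotype misses unswitched memory, so count mutations per sequence. One or two prove little, whereas ten or so suggest memory. If contamination differs between groups, add it to a sensitivity analysis or confirm your hits in single cells.

You may find little. Gates drawn computationally on CITE-seq protein measurements can hold nearly a third memory cells, yet limited evidence puts real sorts at around 95% unmutated. Nobody knows why, and labs disagree, so check your own tubes.

Consider extra CD20, CD21 and CD24 gates only if you find contamination. They cost cells, have only been tested computationally, and leave the link with disease in place.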